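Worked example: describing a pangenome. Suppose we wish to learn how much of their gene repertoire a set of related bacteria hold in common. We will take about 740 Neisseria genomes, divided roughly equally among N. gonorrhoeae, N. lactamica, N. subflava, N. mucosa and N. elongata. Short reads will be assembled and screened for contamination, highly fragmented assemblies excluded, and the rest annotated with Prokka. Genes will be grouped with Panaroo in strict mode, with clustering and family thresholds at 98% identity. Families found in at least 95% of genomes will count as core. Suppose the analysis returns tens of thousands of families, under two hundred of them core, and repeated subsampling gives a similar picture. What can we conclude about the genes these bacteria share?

Let's ask what makes a family count as core here. Its sequences must group together at about 98% identity and occur in at least 95% of genomes. Each species supplies roughly a fifth of our collection, so one species having a sufficiently different version removes that gene from the core.

How different are those versions likely to be? Within a species, many orthologues pass 98%. Between species as distant as N. gonorrhoeae and N. elongata, ordinary shared proteins are often only roughly 70–90% identical. One universal gene therefore becomes several families, each apparently accessory. Panaroo can merge divergent clusters using gene neighbourhood, but we have set that family threshold to 98% too, largely disabling the rescue.

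Now imagine that all five species carried exactly the same genes, with ordinary sequence divergence. We would still see a tiny core, enriched for highly conserved proteins such as ribosomal ones, and a greatly inflated family count. Subsampling would reproduce this because it retains the same threshold. Assembly gaps could also hide genes, but after our filtering and with a 5% allowance, that loss should be minor.

We can conclude only that fewer than two hundred families are both widespread and nearly identical in sequence. The shared repertoire is probably much larger, roughly a thousand genes or more. We should rerun with the family threshold near 70%, compare nearby settings or an orthology-based method, and check that single-copy housekeeping genes each form one family across all five species before interpreting the accessory genome.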